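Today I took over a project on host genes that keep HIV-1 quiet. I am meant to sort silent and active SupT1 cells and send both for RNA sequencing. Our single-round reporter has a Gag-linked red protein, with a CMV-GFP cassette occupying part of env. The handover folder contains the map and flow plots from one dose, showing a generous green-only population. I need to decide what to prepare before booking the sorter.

What would make a cell green-only? Host repression could, but so could a provirus that cannot make enough Tat and Rev. On this map, CMV-GFP falls between their coding exons, where a cassette can deplete both. I could spend the sequencing budget describing a vector defect.

Published experience is inconsistent, so I should test our plasmid. I will transfect it beside the unmodified parent and compare gag-normalized tat/rev RNA, together and separately. I will also give transduced cells PMA and ionomycin. Scarce RNA and a feeble response would implicate the construct. Waking them with an added histone deacetylase inhibitor would not reassure me, since such cocktails can bypass low Tat.

Meanwhile I will draw up a version with the cassette after both second exons, keeping env disabled by deletion. Losing Nef is a price I can pay.

That single dose is also insufficient, since heavier infection shrinks the silent share. I will titrate both versions and compare green-only cells over all green cells at matching total infection. The sorter can wait.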